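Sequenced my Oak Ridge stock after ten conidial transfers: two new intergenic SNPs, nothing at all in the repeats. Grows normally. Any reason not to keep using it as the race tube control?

None that I can see, so keep using it. Two intergenic SNPs are unremarkable and very unlikely to affect growth or period, and if you called them against the published reference, they may predate your transfers. Unchanged repeats are also expected, because RIP happens only during a cross.

To limit further drift, store conidia on silica gel or in 25% glycerol at −80°C, and start a fresh slant for each set of race tubes. If growth rate or period ever moves outside your usual range, check the medium and temperature, then run it alongside your earliest stock.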